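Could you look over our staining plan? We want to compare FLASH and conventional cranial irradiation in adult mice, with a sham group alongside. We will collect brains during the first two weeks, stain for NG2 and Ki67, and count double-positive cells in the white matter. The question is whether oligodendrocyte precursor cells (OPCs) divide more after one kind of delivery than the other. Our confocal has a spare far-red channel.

Put Iba1 in that spare channel. In adult male rats, dividing microglia can label for NG2, and they become much more numerous a week after 10 Gy. Most stay branched, so shape does not separate them from OPCs. In your mice, a difference in microglial response could pass for a difference in OPC division.

Start with a few brains from each of the three arms. Stain Ki67, NG2 and Iba1 together, alongside single-stain controls and a slide without NG2 primary. Take stacks at 0.5 µm spacing, and call a cell Iba1+ when labeled cytoplasm surrounds its Ki67+ nucleus.

For each arm, calculate c, the Iba1+ fraction of NG2+/Ki67+ cells. To correct the FLASH-to-conventional ratio, multiply it by (1 − c_FLASH)/(1 − c_conventional). Comparisons with sham work the same way.

If c is negligible throughout, keep your double-positive counts. Otherwise, first try counting only the Iba1− cells as presumptive OPCs, check their identity with NG2, Iba1 and PDGFRα on extra sections, and report dividing microglia separately.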